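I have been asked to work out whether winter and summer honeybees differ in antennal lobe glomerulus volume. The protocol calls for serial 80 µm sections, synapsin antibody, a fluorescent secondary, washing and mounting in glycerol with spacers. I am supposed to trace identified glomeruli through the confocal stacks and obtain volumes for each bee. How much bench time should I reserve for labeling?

These images arise from fluorescent antibodies bound in fixed tissue, with synapse-rich glomeruli standing out against their surroundings. What I can trace depends on how well that label is still showing when the section reaches the objective.

That would concern me if the protocol continued through gelation, proteinase K and expansion. Sections treated that way are generally fainter, and I would allow for a second primary and secondary incubation after digestion, a remedy with only anecdotal backing that I would first try on one brain.

Here, though, the last step is glycerol mounting. Nothing digests the antibodies or enlarges the tissue, so I have no expansion-related dimming to make up for. Extra incubations would just use up days and reagent.

I will fix and mount both seasons' brains identically, keep the spacers so that the coverslip does not squash them, and trace coded stacks. Each volume will be the sum of the traced areas multiplied by the optical step. I am reserving four days at 4 °C, two for primary and two for secondary, and staining once.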